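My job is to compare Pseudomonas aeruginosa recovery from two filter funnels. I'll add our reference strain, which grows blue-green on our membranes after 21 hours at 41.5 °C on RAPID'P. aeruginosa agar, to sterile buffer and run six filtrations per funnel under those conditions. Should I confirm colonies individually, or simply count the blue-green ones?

Counting by colour makes one trait compulsory, and that undercounts wherever some real cases lack it. Electrophysiologists who insist on large currents, for instance, probably reject many sound recordings from tiny cells. With effluent on this agar, I'd miss the brown-tinged majority of P. aeruginosa and count blue colonies that are mostly other species. There I'd include brown and restreak on the same agar, losing a quarter of the picks but few true ones.

Those errors need targets of another colour, or other organisms. My buffer will contain one strain whose colour under these conditions is known, so confirmation has nothing to sort. I'll count blue-green colonies directly on membranes bearing 10–80 and compare the funnels.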